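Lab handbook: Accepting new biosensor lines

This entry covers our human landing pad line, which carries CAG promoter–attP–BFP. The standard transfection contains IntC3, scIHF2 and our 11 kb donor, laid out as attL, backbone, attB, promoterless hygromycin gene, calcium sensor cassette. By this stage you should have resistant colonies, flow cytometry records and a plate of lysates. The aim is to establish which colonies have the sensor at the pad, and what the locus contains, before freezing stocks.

1. **Build the reference file by splitting the donor at attL.** Paste in the entire plasmid to give flank, CAG, attP, backbone, attB, hygromycin gene, sensor, attL, BFP, flank. This step matters most, because IntC3 usually passes over attB in such donors and leaves the backbone in place. A file based on the classical phage reaction will lead you to the wrong primers.

2. **Review the marker on that file.** The backbone separates CAG from the hygromycin gene, so consider adding an independently expressed marker. Do not accept a line on resistance and BFP loss, since perhaps only a third of such colonies will prove targeted.

3. **Make files for attB entry and for a backbone-free circle.** The attL preference has little evidence behind it and no known cause, so these remain possible.

4. **Test all routes on the same day.** CAG–backbone plus sensor–BFP products indicate attL entry. CAG–hygromycin plus backbone–BFP products indicate attB entry. CAG–hygromycin plus sensor–BFP products indicate the smaller circle. Both ends are needed because the routes share some junctions.

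5. **Subclone, then sequence both junctions.** Colonies can be mixed, and band size alone cannot identify an att site.

6. **Run internal PCRs and a Southern blot.** Choose a fragment that extends into the genomic flank, because junction PCR cannot exclude rearrangements or additional copies.

7. **Record the route of each independent clone.** If all n agree, the one-sided 95% lower bound on that route's frequency among recovered clones is 0.05^(1/n). Five matching clones would support only about 55%. Start a new tally whenever the integrase variant, target site or cofactor conditions change, as the preference may change too.

8. **Redesign if the structure is unsuitable.** Leaving out attL restores entry through attB. Eliminating the backbone takes a further step, such as Cre excision, with its own verification.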